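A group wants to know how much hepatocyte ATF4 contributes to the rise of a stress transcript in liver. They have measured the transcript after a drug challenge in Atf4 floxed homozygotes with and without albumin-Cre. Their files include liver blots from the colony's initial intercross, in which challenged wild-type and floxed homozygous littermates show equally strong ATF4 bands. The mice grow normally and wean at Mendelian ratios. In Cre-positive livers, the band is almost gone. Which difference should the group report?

Let W be induced ATF4 in a wild type, and let r be the fraction that a floxed homozygote retains without Cre. Controls then contain rW. If Cre removes a fraction d, the experimental mice contain rW(1 − d). The groups therefore differ in ATF4 by rWd, which equals the intended Wd only when r is one.

That condition fails when the insertion itself damages the gene. The Atf4 allele MGI:4360510 is reported, on evidence from one colony, to be null without Cre because its cassette disrupts the first splice donor. With r near zero, even perfect recombination changes nothing. An untested stock therefore needs its insertion junctions sequenced and r estimated from background-subtracted, loading-normalized signals:

r = induced Cre-negative homozygote signal / induced wild-type signal.

Here, the intercross blots already supply both terms, in the right tissue and under challenge. The bands match, so r is about one. The animals are also healthy, and Cre removes the protein. No further validation is needed. Report the transcript difference between Cre-positive and Cre-negative littermates, with its confidence interval.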